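Can routine handling change what a sample contains? Warming a membrane protein in the detergent SDS is meant only to unfold it for a gel. It can also clump most of the protein into a band that resembles a sugar-modified form, leaving the true monomer faint.

Likewise, returning copper and zinc to the enzyme SOD1 restores its activity but can oxidize its cysteines, possibly explaining a resistance to aggregation credited to the metals. Each treatment performs a second, unrequested transformation.

**Exercise**

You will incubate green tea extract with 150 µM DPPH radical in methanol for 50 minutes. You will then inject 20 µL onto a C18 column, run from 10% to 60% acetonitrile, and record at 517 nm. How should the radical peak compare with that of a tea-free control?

**Solution**

A reactive species passes through a step assumed only to sort molecules, and such steps can convert it into something else. DPPH is the vulnerable molecule, the watery eluent replaces the detergent or copper, and reduced DPPH-H is the new form. Expect little or no radical in either run, leaving the tea's activity unmeasurable.

Water-rich gradients consume DPPH, sometimes removing the whole peak at 1 mM. Whereas the membrane protein needs gentler treatment, here you can supply enough radical to make the loss minor. Inject DPPH alone from 0.5 to 3 mM in 0.5 mM steps under your gradient. Plot the area ratio of radical (517 nm) to DPPH-H (330 nm), and work above the point where it flattens. Try 2.5 mM first, scaling up the tea accordingly.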